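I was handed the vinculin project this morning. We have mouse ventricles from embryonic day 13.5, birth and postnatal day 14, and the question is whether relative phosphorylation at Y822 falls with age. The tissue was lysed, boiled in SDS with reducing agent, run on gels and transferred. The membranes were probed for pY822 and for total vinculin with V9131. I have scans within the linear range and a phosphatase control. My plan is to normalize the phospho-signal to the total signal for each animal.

These samples were boiled in SDS, which settles my one worry about V9131. In fixed developing heart, it misses the cytoplasmic puncta holding most pY822, possibly because a changed conformation hides its epitope. On sections, I could not use it as a denominator. Here the protein is unfolded and separated from its partners, so the total band should include the phosphorylated molecules. I will proceed as usual: subtract local background, divide each phospho-band by its total band, and compare these relative values across ages, treating each animal as a replicate.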